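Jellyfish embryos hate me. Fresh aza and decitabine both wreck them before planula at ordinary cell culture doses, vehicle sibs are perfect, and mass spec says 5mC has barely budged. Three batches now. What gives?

Most likely, toxicity is arriving before demethylation. Both drugs trap methyltransferases on DNA, which can wreck rapidly dividing embryos, while losing 5mC takes continued replication. Tolerance of cytidine analogs varies widely among marine invertebrates, and your species may have no useful dose.

I'd try GSK-3484862 next, at 1, 5 and 10 µM for the first day from fertilization. It inhibits DNMT1 without being incorporated into DNA and can strongly demethylate sea anemone embryos while sparing development, though you'll need to confirm it works in your species. Run zebularine alongside at 10, 25, 50 and 100 µM, but as another analog it may be toxic too.

In the same pilot, check these:

- The dose may be too high. Try decitabine in threefold steps from about 1 nM to 1 µM, and drop aza, which also enters RNA.
- Early cleavage may be especially sensitive. Compare pulses of two to four hours during cleavage and from the blastula stage. Dilute into seawater just before use, since the drug hydrolyzes.
- Your measurement may hide some loss. Arrested embryos make little new DNA, and maternal tissue adds untreated DNA, so collect clean embryos that are still dividing.

Split one spawn across compounds, doses and windows, count DAPI-stained nuclei, and measure 5mC at the highest doses that still give planulae. If nuclear counts stall early in the damaged embryos, that would explain the flat 5mC.

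DNMT1 or UHRF1 knockdown is the fallback, bearing in mind that maternal protein may delay the effect.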